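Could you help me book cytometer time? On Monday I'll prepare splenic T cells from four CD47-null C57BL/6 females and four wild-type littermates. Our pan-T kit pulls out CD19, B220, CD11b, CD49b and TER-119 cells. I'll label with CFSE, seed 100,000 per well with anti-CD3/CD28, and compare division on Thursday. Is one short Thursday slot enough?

Your schedule takes it on trust that a removal step catches every unwanted cell. Such steps often miss a subtype, whose activity is then credited to other cells. Fly geneticists meet this when the repressor GAL80 leaves a transgene active in supposedly excluded neurons, probably because they make too little repressor.

Your kit recognises NK cells by CD49b, CD11b and B220, so immature ones lacking all three stay behind. They are commoner in CD47-null spleens, and they divide in stimulated cultures, more than wild-type ones do. You could report their division as a T-cell phenotype.

Book both days. On Monday, before adding CFSE, stain all eight preparations for viability, CD3, CD4, CD8 and NK1.1, using whole spleen to place the NK gate. Divide 100,000 by each CD3+ fraction to find the number to seed. On Thursday, allow time to repeat the stain, and read CFSE within NK1.1-negative CD4+ and CD8+ cells, since stimulation lowers surface CD3.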